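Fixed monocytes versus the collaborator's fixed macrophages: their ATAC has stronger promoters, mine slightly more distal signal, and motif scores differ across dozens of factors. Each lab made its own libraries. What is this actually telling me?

For now, it tells you that the two sets of libraries differ. Cell type and lab are completely confounded, so batch correction can't separate them.

Stronger promoters alongside widespread motif shifts most likely reflect differences in fixation, tagmentation or PCR. Promoters are GC rich, so one technical bias can move dozens of motifs together. Compare tagmentation temperatures first. In fixed nuclei, 55°C can favour promoters and shift motif scores, while 37°C gives slightly more enhancer signal. That may vary by cell type, so if the temperatures differed, run one sample at both.

Process both sets identically, compare TSS enrichment and fragment sizes, then analyse distal peaks separately with GC matched backgrounds. If motif changes track GC content, suspect technique. Real differentiation should also contribute, and AP-1 or MITF/TFE gains in macrophages are more credible if they recur in public data with both cell types from one lab.

To settle it, prepare both cell types side by side from at least three donors, with identical fixation, tagmentation temperature and crosslink reversal.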